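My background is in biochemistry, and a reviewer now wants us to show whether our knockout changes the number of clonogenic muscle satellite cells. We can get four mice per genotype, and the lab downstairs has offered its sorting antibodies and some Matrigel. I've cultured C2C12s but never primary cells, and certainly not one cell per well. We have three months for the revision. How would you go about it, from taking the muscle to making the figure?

I'd sort single satellite cells and measure both yield and cloning efficiency, since you need both to estimate clonogenic number. Spend the first month practising on spare wild types, ideally alongside someone downstairs.

1. Process age- and sex-matched mice in pairs, one per genotype. Weigh and mince the same hindlimb muscles, freezing one tibialis anterior for Pax7 staining.
2. Digest at 37°C in collagenase II (about 800 U/ml, 60 minutes), then collagenase with dispase (30 minutes). Triturate and filter at 40 µm.
3. Gate live singlets negative for CD31, CD45 and Sca1 and positive for integrin α7 plus CD34 or VCAM1. Use counting beads for yield and confirm purity by Pax7 staining.
4. Sort with a 100 µm nozzle into two or three Matrigel-coated 96-well plates per mouse, containing F-10, 20% FBS and 5 ng/ml FGF2. Fill the edge wells with PBS.
5. Replenish FGF2 every two or three days. Score colonies blind at days 7 and 14 to catch slow growers, and confirm with MyoD or desmin. Check empty-looking wells with a nuclear stain at the end, since a knockout that makes smaller colonies can appear to make fewer.
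6. Plot cells per mg, percentage forming colonies, and their product, with one point per mouse and Welch's t-tests. Show cells per colony separately. Four mice will only reveal large differences.

If single cells grow poorly in the pilot, plate 1, 3, 10 and 30 per well and estimate frequency with the free ELDA tool.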